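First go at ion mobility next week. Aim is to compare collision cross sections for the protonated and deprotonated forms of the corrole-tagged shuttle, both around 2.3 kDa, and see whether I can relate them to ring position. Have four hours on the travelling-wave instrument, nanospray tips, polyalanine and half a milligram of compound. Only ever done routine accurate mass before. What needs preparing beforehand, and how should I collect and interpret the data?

Aim to compare the two forms at the same charge, because charge alone changes cross section. Deprotonating an ammonium shuttle may leave it neutral, and nanospray can simply reprotonate it. Try its sodium adduct, remembering that sodium can move the crown and the corrole can also gain or lose protons.

Beforehand, check both states by NMR and test their spray. Bring fresh, foil-wrapped solutions at 1 to 10 µM in acetonitrile, polyalanine reference values for nitrogen, and ideally the free dumbbell and a non-switching analogue.

- Spend the first hour tuning, starting around 1.0 to 1.5 kV with low cone and trap voltages. Try a wave height of 40 V and velocity of 600 m/s.
- Allow half an hour for polyalanine, matching charge states and bracketing your arrival times.
- Use two hours for both forms in triplicate at three wave velocities, with fresh tips between samples and calibrant at every setting.
- Finish by repeating the calibrant and exporting the data.

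Extract arrival times for each isotope envelope, checking the spacing for dimers, then apply a power-law calibration. Treat differences below about 2% cautiously. Assigning ring position needs controls or calculated cross sections for conformer ensembles, since gas-phase folding can hide shuttling. If the peaks overlap, ramp the trap voltage to see whether the forms unfold differently.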